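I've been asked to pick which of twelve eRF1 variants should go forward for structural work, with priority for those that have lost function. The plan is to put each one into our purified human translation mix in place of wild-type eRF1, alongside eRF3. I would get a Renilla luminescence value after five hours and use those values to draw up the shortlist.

Five hours is the detail that matters. After incubations that long, purified human reactions lacking release factors remain almost fully bright, with some product in slower, RNase-resistant bands. A dead variant could pass for wild type.

Findings vary among labs, so I'll first run our mix with and without both factors, measuring light and blotting for an N-terminal tag. A large activity drop would let me rank by light. No difference in either would send me to direct release measurements and contamination tests. If only the bands change, I'll shortlist the variants that shift the most product.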